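For about six hours after live yeast land on a sheet of cultured gut cells, its electrical resistance climbs. This usually means tighter seals between cells. Yet harmless and damaging yeasts both cause the climb, possibly because they add resistance themselves.

In plant culture, stem pieces shaken with a division-blocking drug yield shoots with doubled chromosomes. Some can appear after shaking with solvent alone, possibly from stress. Both procedures bring a physical imposition whose effects can pass for the specific action under study.

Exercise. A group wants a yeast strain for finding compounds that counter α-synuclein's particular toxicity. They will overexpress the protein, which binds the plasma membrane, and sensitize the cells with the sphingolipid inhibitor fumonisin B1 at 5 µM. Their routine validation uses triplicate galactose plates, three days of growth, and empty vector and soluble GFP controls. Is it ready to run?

Solution. Ask what the test cells endure that the controls escape. Only they must manage abundant protein at a membrane, an imposition comparable to the settled yeast or the days of shaking. Any harm it does will be booked to α-synuclein. The validation could pass, and the group could spend its screen finding compounds that relieve a general trafficking problem.

The plan needs another strain. Under fumonisin B1, otherwise harmless GFP tethered to the plasma membrane gathers in puncta and can severely impair growth, while soluble GFP gives no warning.

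Make that control by ending GFP with the last nine residues of Ste18, in the same vector with the same promoter. Verify its location, comparable abundance and harmlessness without drug. Test a range starting below 5 µM, and calculate treated over untreated growth for each strain. Describe the assay as potentially α-synuclein-specific only at a dose where α-synuclein cells fare clearly worse than anchored GFP cells.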